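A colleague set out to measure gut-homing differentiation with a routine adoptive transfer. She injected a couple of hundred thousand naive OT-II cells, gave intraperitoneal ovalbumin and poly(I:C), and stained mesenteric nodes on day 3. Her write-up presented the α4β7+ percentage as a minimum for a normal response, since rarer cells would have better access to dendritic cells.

Her figure is more likely an overestimate. Under this regimen, inputs of 50,000–200,000 cells push the day 3 α4β7+ fraction above that seen with 5,000, without detectably altering CXCR5 frequency or relative egress. The inflation has vanished by day 5, so checking only then would hide it. She should run 5,000, 50,000 and 200,000 cells side by side, stain nodes on both days, and report each high-minus-low difference with its confidence interval. Her early estimate should come from the lowest input that gives adequate counts.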